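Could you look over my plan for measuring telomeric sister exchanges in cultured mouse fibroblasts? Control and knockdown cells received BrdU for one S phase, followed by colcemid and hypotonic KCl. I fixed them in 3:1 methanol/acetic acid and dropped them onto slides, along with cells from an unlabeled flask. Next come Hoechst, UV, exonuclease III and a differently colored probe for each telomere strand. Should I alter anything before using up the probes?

Keep the slides you have and run your standard protocol. Fixation is a known concern for this assay when tissue is squashed in 45% aqueous acetic acid with formaldehyde. That treatment can produce hybridization without BrdU, probably through breaks that admit exonuclease to either strand, and the remedy is 13% acetic acid/4% formaldehyde. You made methanol/acetic acid drop spreads of cultured cells, which are the established preparation for telomere CO-FISH. The trouble with squashes gives you no reason to remake them.

Rehydrate the slides and treat with RNase A. Stain for 15 minutes in 0.5 µg/mL Hoechst 33258, deliver 5,400 J/m² at 365 nm, and digest with 3 U/µL exonuclease III for your usual time. Hybridize the probes without denaturing the chromosomes, then wash and counterstain.

Process the unlabeled cells alongside as the routine negative control, which should have essentially no signal. At an unexchanged chromosome end, the two colors belong on opposite sisters. Count ends where both colors are shared between sisters, and compare their frequency between your two cultures.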